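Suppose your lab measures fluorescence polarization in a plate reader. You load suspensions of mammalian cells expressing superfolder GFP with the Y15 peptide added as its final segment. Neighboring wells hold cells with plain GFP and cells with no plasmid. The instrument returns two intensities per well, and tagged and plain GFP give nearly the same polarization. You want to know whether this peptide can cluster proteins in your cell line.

It is tempting to say no, but look at where the peptide sits. Y15 can be a poor assembler at the very end of a chain, whichever instrument is watching. Put it at the N-terminus, ahead of a short glycine linker, or leave it in place and append an HA epitope. We don't know why a tail helps, or whether other tails and cargos behave alike, so plate all three versions at comparable expression.

Now subtract the no-plasmid wells from each channel, and multiply the perpendicular intensity by the instrument's correction factor, G. Anisotropy is parallel minus corrected perpendicular, divided by parallel plus twice corrected perpendicular. With good assembly, expect around half the plain GFP value, because energy hops between neighbors.

Then suppose you switch to a monomeric fluorescent protein, get a low reading, and see no dots under a microscope. Both observations can be right. The tag brings molecules together, but building visible puncta seems to take additional contacts between the cargos themselves. To confirm assembly, spin down a lysate and compare the pelleted fraction with the untagged control.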